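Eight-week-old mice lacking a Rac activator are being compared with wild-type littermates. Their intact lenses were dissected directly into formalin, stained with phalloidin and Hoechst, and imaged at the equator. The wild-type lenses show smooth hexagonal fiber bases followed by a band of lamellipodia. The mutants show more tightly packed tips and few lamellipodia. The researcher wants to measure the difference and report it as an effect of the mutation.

The right analysis follows from what can shape a fiber tip before it is imaged.

The first influence is position. The youngest fibers, anchored apically at the fulcrum, have smooth hexagonal bases, while slightly older fibers extend lamellipodia posteriorly. Comparisons must therefore be made between matching zones.

The second is the animal's biology, including its genotype. The protrusions depend on Rac, so losing an activator could plausibly reduce them.

The third is whatever happens between dissection and fixation. During a day of serum-free culture, an intact lens needs only about 1 ng/mL FGF2. At 5–25 ng/mL, the medium itself can produce crowded tips with few protrusions, and that appearance in cultured lenses would call for a check of the dose.

These lenses went directly into formalin, however. They never encountered added FGF2, so there is no dose to correct. With position and handling matched, the ordinary littermate comparison is the right one:

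1. Confirm that both genotypes received the same fixation, staining and imaging settings, and code the files to hide their identity.
2. Locate the fulcrum in each stack and use it to align the images.
3. Define the young hexagonal zone and the more posterior zone by the same positional rule in every lens.
4. In each zone, measure basal tip area and divide the number of tips bearing lamellipodia by the number scored.
5. Average each measure within each mouse, because cells from one animal are not independent replicates.
6. Decode the files and report the difference between genotypes in each zone, with a confidence interval.

If the difference holds across animals, the researcher can report it as a mutant phenotype, as intended. Showing that it arises through lower Rac activity in the fibers themselves would take a separate experiment.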